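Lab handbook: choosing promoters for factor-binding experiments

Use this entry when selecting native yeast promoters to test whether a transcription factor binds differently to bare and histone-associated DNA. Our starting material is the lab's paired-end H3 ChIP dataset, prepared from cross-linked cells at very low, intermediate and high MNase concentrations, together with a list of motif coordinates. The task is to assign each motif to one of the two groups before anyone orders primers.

Fragile nucleosomes are already cut below about 140 bp in the lightest digest. Their motifs therefore look bare in nucleosome-sized or all-size maps and would contaminate the bare group.

1. Extract that digest's fragments under 140 bp and scale them to counts per million of that class. Otherwise, intact nucleosomes swamp them.

2. Call ordinary nucleosomes from pooled 140–200 bp fragments, because their motifs are histone-associated too.

3. Keep short-fragment peaks with at least five fragments and either no ordinary nucleosome overlap or at least fourfold more normalized short than mononucleosomal light-digest signal. This excludes ordinary breakdown products.

4. Normalize the heavier digests likewise and confirm that each peak fades, allowing for GC content. Fading indicates fragility, so assign these motifs to the histone-associated group and label them fragile.

5. Treat the remaining motifs as only provisionally bare, and only if they lack both signals. Check that light-digest short fragment count × 170 / mappable genome size exceeds 1.3, because shallow sequencing loses real particles.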